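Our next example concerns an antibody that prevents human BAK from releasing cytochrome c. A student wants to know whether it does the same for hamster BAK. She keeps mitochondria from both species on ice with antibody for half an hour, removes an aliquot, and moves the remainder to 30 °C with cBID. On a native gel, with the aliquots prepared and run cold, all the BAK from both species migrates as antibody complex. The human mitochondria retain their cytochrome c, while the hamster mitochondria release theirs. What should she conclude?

Data like these arise when BAK goes on to form pores despite the antibody in the tube. Either the antibody was not on BAK when the activator arrived, or it was there and failed to stop it.

The first possibility matters when an ortholog binds slowly. Much of it can remain free on ice, and once you add activator and heat together, irreversible release outruns binding. In that situation, you would pre-incubate at assay temperature before judging the antibody.

But look at her gel. She sampled before activation, kept everything cold, and found no free hamster BAK. Binding was already complete. A warm pre-incubation has nothing left to load, so she can keep her protocol and read the result in the ordinary way.

Let us go through that analysis. First, she spins each reaction and blots matching amounts of supernatant and pellet for cytochrome c. Second, she calculates the fraction released, which is the supernatant signal divided by the sum of the supernatant and pellet signals. Third, she checks that mitochondria without cBID retained their cytochrome c, and that cBID caused release in the presence of an irrelevant antibody. Fourth, she subtracts the background release and compares the blocking antibody with that irrelevant control, separately for each species. Fifth, as in any BAK assay, she makes sure that release in her preparation depends on BAK, since BAX can also let cytochrome c out. Finally, she repeats the measurement with independent preparations.

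If those routine checks hold, she writes that the antibody binds hamster BAK but does not inhibit cBID-induced release under these conditions. She gives the antibody and cBID concentrations, the times and the temperatures. She also puts the native gel beside the release blot, because it shows her readers that the target was occupied when the assay began.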